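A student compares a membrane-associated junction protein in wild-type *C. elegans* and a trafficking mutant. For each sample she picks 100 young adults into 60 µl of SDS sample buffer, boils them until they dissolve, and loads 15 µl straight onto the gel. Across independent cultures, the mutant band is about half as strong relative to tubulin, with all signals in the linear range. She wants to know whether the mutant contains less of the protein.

**When can relocation masquerade as loss on a blot?**

It can when a detergent-free homogenate is spun and the discarded pellet takes a different share of the protein from each genotype.

**Could that have happened here?**

No. She dissolved whole animals in SDS and loaded them without clearing, so her lanes represent the total, wherever the protein resided.

**How should she proceed?**

She should compare the normalized bands across cultures as usual and report roughly half as much protein. No pellet analysis is needed, and she can go on to examine transcription or turnover.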